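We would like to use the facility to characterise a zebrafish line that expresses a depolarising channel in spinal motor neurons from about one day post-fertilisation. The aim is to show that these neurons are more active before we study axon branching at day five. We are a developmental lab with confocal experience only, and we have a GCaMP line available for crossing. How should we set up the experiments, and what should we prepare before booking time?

We would start with calcium imaging in your GCaMP cross, comparing channel-positive fish with negative siblings. Depolarising channels can also silence neurons through depolarisation block, so design the experiment to detect either outcome.

1. Confirm that the GCaMP is expressed in motor neurons early enough and that the channel's marker is not green. Use nacre fish if available, since PTU can affect development.
2. Image at about days one, two and five, because an early increase may fade. Pilot with a few fish, then plan on roughly 10 to 15 per group across three clutches.
3. Paralyse with alpha-bungarotoxin and mount sideways in 1.5% low-melting agarose. Avoid tricaine during recording because it suppresses firing.
4. Record one plane at matched somites for five minutes at 5 to 10 Hz, near 28°C, using a 20x water objective and identical settings. A spinning disc is ideal, but a cropped confocal scan works.
5. Measure event rate, duration and ΔF/F in cell bodies, including silent ones, blind to genotype, treating each fish as one replicate. Include a tail touch to test responsiveness.

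Bright, steady GCaMP does not prove more firing, and after days of channel expression, axonal calcium may look normal despite little spiking. Whether that happens in your line is uncertain, so confirm firing at day five with loose-patch or ventral root recordings, or test excitability by counting spikes during whole-cell current steps. These are best done with a collaborator.

Before booking, practise mounting, check that your animal approval covers paralysis and day five, and send us the channel identity and fluorophores. Filming coiling at 24 hours is a cheap first check.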